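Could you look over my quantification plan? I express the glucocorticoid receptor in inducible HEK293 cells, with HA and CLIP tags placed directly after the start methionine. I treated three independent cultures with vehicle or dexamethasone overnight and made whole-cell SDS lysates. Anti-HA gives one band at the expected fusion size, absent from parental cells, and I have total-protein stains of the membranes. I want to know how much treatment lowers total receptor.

Your anti-HA blots should serve. These tags raise a concern when they follow a signal peptide on a membrane receptor. Such a protein enters the secretory pathway, and anti-HA can miss its mature, N-glycosylated form even after denaturation. One would then assign bands with tunicamycin and add both forms on an anti-SNAP/CLIP blot.

Your tags directly follow the start methionine of a cytosolic and nuclear receptor. It has no signal peptide and does not undergo that maturation, so ordinary densitometry is appropriate.

1. Use unsaturated images, and confirm with a lysate dilution series that your loading lies within the linear range.
2. Measure the HA band in each lane and subtract local background.
3. Divide by that lane's total-protein signal to correct for loading and transfer.
4. For each culture, calculate the percentage decrease as 100 × (1 − treated / vehicle), using the normalized values.
5. Report all three values with their mean and spread.

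Your SDS lysates include nuclear protein, so dexamethasone-driven movement into the nucleus should not masquerade as receptor loss.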